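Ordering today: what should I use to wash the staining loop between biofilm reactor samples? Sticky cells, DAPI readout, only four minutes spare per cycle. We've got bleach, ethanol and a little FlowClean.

Use dilute bleach, followed by a sodium thiosulfate quench and filtered water. Bleach attacks both the biofilm matrix and the DNA that would otherwise stain in the next sample, and thiosulfate stops leftover chlorine from damaging that sample. Today, order sodium thiosulfate, low-range chlorine test strips, 0.2 µm filters and spare loop tubing. Add plain bleach if yours is old, scented or thickened.

As a starting cycle, flush with water for 30 seconds, give the loop 60 seconds in 0.5% sodium hypochlorite (a tenfold dilution of 5% bleach), and rinse for 20 seconds. Follow with 30 seconds of about 50 mM thiosulfate and 60 seconds of water, leaving 40 seconds for switching and priming with buffer. Aim for at least five loop volumes in the final rinse, and include the sample inlet, making sure nothing can flow back into the reactor. Dilute the bleach daily, and check that your valve and seals tolerate it.

I would leave the other two out of this cycle. Ethanol can fix protein and precipitate matrix onto the tubing, and it must never mix with bleach, including in the waste bottle. If your loop cannot take bleach, use FlowClean diluted to 1% in ultrapure water, followed by two water rinses, and check that it copes with your biofilm. Resist making it stronger: at 10% or neat it can distort DAPI patterns, probably through residue, without reliably removing more cells. Save full strength for daily maintenance when you have time to rinse extensively.

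Before relying on either cycle, run your stickiest sample, a wash and a stained blank, and calculate carryover after subtracting background. A few percent can remain in a shared staining path, so be cautious about populations small enough to have come from the previous sample. Then run fixed reference cells immediately after a wash and compare them with a bench-stained aliquot, because a clean blank will not reveal chemical residue. If too many cells carry over, try 1% hypochlorite if permitted, or replace the tubing. If the reference shifts, lengthen the final rinse or weaken the cleaner.

Until the thiosulfate arrives, use the 1% FlowClean wash, or use 0.1% hypochlorite and spend the quench time on extra water, checking that the outflow is free of chlorine.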